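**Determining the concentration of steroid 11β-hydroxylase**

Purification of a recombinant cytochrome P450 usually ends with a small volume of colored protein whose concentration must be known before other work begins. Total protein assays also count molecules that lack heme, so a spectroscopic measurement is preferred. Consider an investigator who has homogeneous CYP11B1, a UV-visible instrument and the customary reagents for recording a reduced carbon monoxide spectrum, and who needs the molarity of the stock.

Only ferrous heme binds carbon monoxide. Dithionite leaves part of a CYP11B1 sample ferric even when substrate is saturating, and the CO complex that does form is unstable. The customary difference spectrum therefore underestimates this enzyme, however clean it looks. No typical shortfall has been established, so the measurement itself must change.

Dilute two portions to roughly 1 µM in room-temperature 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Use 1 cm cells and follow every addition with an absolute spectrum against a matched enzyme-free blank, since subtraction conceals unreduced protein. The starting maximum should lie near 417.5 nm. One near 392 nm suggests that something substrate-like is already bound.

The first portion is measured without reduction. Add 400 µM 11-deoxycorticosterone from concentrated DMSO stock, and confirm that the maximum moves to about 392 nm and responds no further to steroid. A persistent low-spin shoulder calls for a search for competing ligands such as imidazole. With ε393 = 96 mM⁻¹ cm⁻¹:

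Stock (µM) = A393 × dilution factor / 0.096

The second portion receives 5 mM Cymal-5 in place of substrate, because this detergent permits full conversion to the reduced CO form. Add a few grains of fresh dithionite, record the spectrum, bubble CO gently, and scan until the band near 448 nm is greatest. A surviving 392 nm band signals incomplete reduction, and a 420 nm bump suggests inactive P420. If both are absent, subtract the pre-CO spectrum:

Stock (µM) = (ΔA450 − ΔA490) × dilution factor / 0.091

Compare the results. Where reduction is incomplete or P420 accumulates, the CO figure is a lower bound and the ferric figure is preferred, although it uses a general P450 coefficient and can include inactive heme. Evidence for Cymal-5 covers only the wild type and one variant, which still formed some P420, so inspect the spectra for each new protein. Omit this detergent from activity assays, where it may bind like a substrate.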